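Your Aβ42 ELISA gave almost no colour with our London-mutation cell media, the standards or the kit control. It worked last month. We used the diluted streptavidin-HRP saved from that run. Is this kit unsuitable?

The kit is probably fine, and the saved streptavidin-HRP is the likeliest cause. HRP loses activity when stored at working dilution, and blank standards and control point to failed detection rather than your samples. The London mutation lies outside the Aβ42 sequence, so it won't affect recognition.

Before using another plate, add a few microlitres of the saved conjugate to 100 µL of TMB, and do the same with a fresh dilution. Active conjugate should turn it blue within a minute or two. If the saved one is much weaker, you have your answer. If neither works, try fresh TMB and make sure no buffer contains azide, which inhibits HRP. If both work equally, suspect an omitted or degraded detection antibody, especially if that was also stored diluted.

Next, run a strip or two with fresh standard, a blank and the kit control, diluting the detection antibody and conjugate just before use. If these still fail, send technical support the lot number and both runs' readings and ask about replacement reagents.

The failed plate can't tell you anything about your Aβ42 levels, so repeat the media once the curve is back. Use previously unthawed aliquots if you have them, and low-binding tubes, since Aβ42 is readily lost to plastic and aggregation.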